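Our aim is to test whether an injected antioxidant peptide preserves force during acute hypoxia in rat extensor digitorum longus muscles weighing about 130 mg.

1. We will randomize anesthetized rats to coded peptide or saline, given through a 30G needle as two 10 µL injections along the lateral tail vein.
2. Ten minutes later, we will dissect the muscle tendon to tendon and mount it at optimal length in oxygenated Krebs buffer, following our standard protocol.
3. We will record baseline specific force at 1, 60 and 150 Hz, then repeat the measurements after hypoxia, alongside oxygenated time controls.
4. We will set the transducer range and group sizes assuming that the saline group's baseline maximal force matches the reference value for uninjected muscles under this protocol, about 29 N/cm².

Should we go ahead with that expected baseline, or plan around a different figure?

The saline group differs from the reference animals by two 10 µL injections, so I need to know whether those could weaken the muscle. A rat with a 130 mg extensor digitorum longus probably weighs 250 to 300 g and has roughly 18 mL of blood. The added 20 µL is about a thousandth of that, far too little to change blood composition or muscle water appreciably. The same volume placed directly in the muscle would be about 15 percent of its mass, and I would then worry about swelling and needle damage. Here the needle enters a tail vein and never touches the leg.

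The thickness of the muscle gives me more pause. At around 3 cm long, it has a radius of a little over a millimeter, so oxygen from the bath may not fully supply its core, particularly in warm buffer or during repeated tetani. That could make a figure borrowed from much smaller muscles too optimistic. But the 29 N/cm² comes from this same protocol, so any ordinary penalty from diffusion, anesthesia or dissection should already be included. The oxygenated time controls will capture later decline, and the baseline is recorded before hypoxia begins.

I also want to see whether the figure implies a sensible load. With fibers about 13 mm long and a density near 1.06 g/cm³, the physiological cross section is about 0.094 cm². That predicts a maximal force near 2.7 N, which is plausible for this muscle and gives a practical basis for choosing the transducer. Stimulation at 150 Hz should be at or near the tetanic plateau, with the responses at 1 and 60 Hz falling below it. The peptide might shift baseline force in its own group, but that has no bearing on the saline expectation.

I am confident that nothing in the outline calls for a different figure. I would go ahead with about 29 N/cm².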